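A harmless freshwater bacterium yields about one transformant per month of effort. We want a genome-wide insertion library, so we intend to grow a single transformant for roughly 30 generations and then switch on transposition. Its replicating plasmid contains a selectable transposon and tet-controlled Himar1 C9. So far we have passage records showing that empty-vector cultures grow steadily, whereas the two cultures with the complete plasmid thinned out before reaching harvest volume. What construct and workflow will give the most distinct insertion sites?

Every useful mutant descends from a cell that reached induction alive with an intact donor. Suppose background transposase removes a fraction p of such cells each generation, through excision or lethal insertion. If N cells would otherwise be available after g generations, N(1 − p)^g remain. If induction gives an insertion in a fraction f, the mutant yield is approximately

M = N × f × (1 − p)^g.

Choosing C9 aims to maximise f. However, activity can also raise p, whose effect compounds. For illustration, with g = 30, p = 0.2 leaves about a thousandth of the cells, while p = 0.02 leaves about half. A severalfold gain in f cannot repay that difference. The best enzyme is therefore the most active one that remains stable for the required time, which leads to this procedure.

1. Reduce p through enzyme choice first. C9 is the first candidate when brief expansion on a temperature-sensitive plasmid suffices. These cultures decline, so use E137K without Q131R, keeping Q131R alone and wild type in reserve.

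2. Reduce background further by combining promoter control with a theophylline riboswitch, even at some cost to f.

3. Verify survival over at least 30 generations under selection, against empty vector. Decline despite healthy transposon-only and transposase-only controls calls for still less activity or translation.

4. Find the best induction by testing the two inducers individually and in combination, since theophylline need not raise expression.

5. Expand and induce, then sequence induced and uninduced cells. Score unique chromosomal junctions, because plasmid reads add nothing to diversity. Use independent transformants to separate hotspots from pre-existing clones.

6. Accumulate independent inductions until the site count levels off at sufficient read depth.

This loss mechanism is inferred rather than measured, and the model cannot predict p for a new host. The construct's stability is known from Chlamydia, so step 3 decides whether it suits this bacterium.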